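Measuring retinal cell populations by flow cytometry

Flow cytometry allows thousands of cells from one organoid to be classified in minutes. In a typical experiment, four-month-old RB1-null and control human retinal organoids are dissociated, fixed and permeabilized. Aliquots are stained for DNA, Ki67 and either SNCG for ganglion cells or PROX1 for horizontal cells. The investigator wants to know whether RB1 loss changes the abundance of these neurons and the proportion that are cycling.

Every tube also needs a cone-lineage marker, because proliferating RB1-null cone precursors carry SNCG and PROX1. They enter the neuronal gates and can make a dwindling population appear to grow. A second neuronal marker may share the problem, and a separate cone tube cannot identify the events responsible.

Gate single cells, then plot the lineage marker against CRX. Measure Ki67 separately in lineage-positive, CRX-negative candidate neurons and in double-positive, cone-like cells. This gating has not been benchmarked, so confirm that CRX labels tumor cells and spares control neurons.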